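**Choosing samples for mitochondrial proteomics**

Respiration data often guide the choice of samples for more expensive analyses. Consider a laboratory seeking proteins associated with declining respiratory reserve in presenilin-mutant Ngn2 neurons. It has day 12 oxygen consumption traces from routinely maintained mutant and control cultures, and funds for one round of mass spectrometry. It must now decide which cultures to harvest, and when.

Establish the deficit before harvesting. Antioxidant-rich maintenance medium can obscure lost spare capacity, yielding samples that lack the phenotype under investigation. Transfer all lines to B-27 minus antioxidants on day 5 as the primary condition, and determine maximal divided by basal respiration on days 12 and 20. Harvest sister wells once the genotypes diverge, which may be day 12 with miR-9/9* and miR-124 co-induction but as late as day 20 without it. The effect has not been consistent among laboratories, so first confirm it in a pilot that includes complete B-27.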